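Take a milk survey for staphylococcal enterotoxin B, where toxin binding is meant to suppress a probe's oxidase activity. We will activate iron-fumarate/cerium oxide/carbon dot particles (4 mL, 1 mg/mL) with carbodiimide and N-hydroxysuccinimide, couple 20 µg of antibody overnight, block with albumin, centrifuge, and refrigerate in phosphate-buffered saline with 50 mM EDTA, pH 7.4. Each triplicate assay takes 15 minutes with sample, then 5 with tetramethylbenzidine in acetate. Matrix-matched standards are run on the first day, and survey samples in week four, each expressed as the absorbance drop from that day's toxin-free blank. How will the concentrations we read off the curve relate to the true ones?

Let's start with what we need for a day-one curve to work in week four: the probe must lose the same amount of absorbance for the same amount of toxin. Coupling, blocking and refrigerating in buffered saline is a routine suited to latex, silica and similar beads. It assumes that the particle is indifferent to phosphate and to any chelator added as a preservative.

Our particle is held together by coordination between iron(III) and fumarate. EDTA binds iron(III) far more strongly than fumarate does, and phosphate at pH 7.4 also attacks iron carboxylate frameworks. Is there enough to matter? If we resuspend at 1 mg/mL, we have at most roughly 5 mM iron facing 50 mM EDTA, a tenfold excess or more, for over three weeks. Refrigeration will slow the attack, but we should expect extensive breakdown, releasing antibody, carbon dots and ceria. The ceria may survive, but its surface will be coated with phosphate and EDTA, and toxin binding to detached antibody will no longer inhibit it.

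Could that day's blank rescue us? It corrects the baseline, but not the sensitivity. As an illustration, suppose a toxin level takes fresh probe from 1.0 to 0.6, a drop of 0.4. If the aged blank is 0.2, the same fractional inhibition gives a drop of only 0.08, which our old curve reads as much less toxin. Using percentage inhibition would help only if the surviving activity were still tied to the antibody.

So we should expect concentrations well below the true ones, with contaminated milk quite possibly reading as negative. We should omit EDTA, avoid phosphate for storage, and use freshly prepared probe or a formulation shown to be stable. We should also run matrix-matched standards and a positive control alongside each day's samples, remembering that recalibration cannot rescue a probe that has fallen apart.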